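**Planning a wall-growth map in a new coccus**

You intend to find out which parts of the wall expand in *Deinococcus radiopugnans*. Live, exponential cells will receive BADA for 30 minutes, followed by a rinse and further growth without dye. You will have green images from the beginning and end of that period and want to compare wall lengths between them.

**Possible trouble**

In live, exponential *D. radiodurans*, this pulse labels the outer wall but can leave septa dark, and that dark wall still expands. Green alone can thus merge sisters and hide growth. The cause is unsettled, and the pattern needs checking in your species.

**What to do**

Above all, include Nile Red, so that finding a septum does not depend on BADA. It marks membranes and does not report wall synthesis.

1. Start from the *D. radiodurans* recipe, adapting the growth conditions as needed. Agitate half the culture with 31 µM BADA in TGY2x at 30 °C for 15 minutes. Add 15 µM Nile Red for another 15, then rinse in medium. Stain the other half with Nile Red only.
2. Image immediately, at settings where the Nile Red-only cells show no green septa. Examine the channels separately, as red is noisier.
3. In unselected double-stained cells, mark closing and completed septa in green, then compare with red. If green shows them all, it can locate septa alone, but the chase below lacks its starting contrast.
4. If green misses septa, incubate the rinsed culture for one cycle. That takes about 130 minutes in *D. radiodurans*, so substitute your own organism's time. Image a fresh aliquot, because two-laser time-lapse can arrest growth.
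5. At both times, select newly separated pairs that are elliptical, unnotched and without new septa. Starting pairs must have fully green outlines and red-only septa.
6. Fit ellipses to the membranes and compare green and red-only lengths, omitting septa built during the chase. Longer red-only stretches indicate that septal wall expanded, before or after becoming outer wall.

This mapping procedure is workable in *D. radiodurans*, though not shown to beat alternatives. Whichever one you use, retain the counterstain if green misses any septa.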